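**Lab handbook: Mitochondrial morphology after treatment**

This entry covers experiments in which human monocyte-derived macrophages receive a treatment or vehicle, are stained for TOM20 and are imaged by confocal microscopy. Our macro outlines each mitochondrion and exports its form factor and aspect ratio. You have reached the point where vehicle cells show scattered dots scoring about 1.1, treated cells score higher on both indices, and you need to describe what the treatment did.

These scores come from outlines drawn around blurred patches of fluorescence. At a resolution of roughly 200–250 nm, narrow necks disappear and neighboring fragments merge. Form factor, perimeter²/(4π × area), has a minimum of 1 for a circle, so a dot scores higher whether it lengthens or buds during fission. Both changes also raise aspect ratio.

1. **Confirm the baseline.** With round controls, read an increase only as lost circularity. The familiar rule that fragmentation lowers the score assumes that you started with tubules.
2. **Open the raw images.** Look for smooth tubules, buds, dumbbells and clusters among high scorers, because the number cannot separate them. Two equal touching circles score 2, outranking a short rod.
3. **Measure size independently.** This step matters most because it establishes the direction of change. Preferably use transmission electron microscopy on cells fixed at the same time point. Record maximum Feret diameter, the greatest edge-to-edge distance, starting with 100–150 profiles per condition across several donors. Compare whole distributions and donor means, since sections cut mitochondria at arbitrary angles.
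4. **Read shape alongside size.** A higher score with smaller profiles supports fragmentation. With longer profiles and continuous tubules, it supports elongation.
5. **Check the biology.** Depolarization, mitochondria inside autophagic vacuoles, increased autophagic flux and reduced mitochondrial mass make fragmentation linked to mitophagy more plausible. Estimate mass by mitochondrial DNA copy number or citrate synthase activity.
6. **Limit the claim.** With confocal data alone, write "less circular, reflecting either elongation or budding." If profiles are smaller, write "consistent with fragmentation." Rates of fission or fusion require live imaging, because fixed cells give only a snapshot.

The geometric ambiguity is certain, but evidence that budding drives such increases in cells is limited and indirect. Follow individual mitochondria over time if your conclusion depends on that mechanism.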